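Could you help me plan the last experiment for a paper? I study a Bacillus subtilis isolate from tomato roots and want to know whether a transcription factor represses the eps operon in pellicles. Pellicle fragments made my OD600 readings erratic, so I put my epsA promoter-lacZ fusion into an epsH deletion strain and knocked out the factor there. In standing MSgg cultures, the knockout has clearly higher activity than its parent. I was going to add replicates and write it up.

Your readings come from cells with a blocked polysaccharide pathway, and that block may change how the promoter responds to your factor. Sharing the epsH deletion therefore does not guarantee that it cancels. The increase could nearly vanish in cells that make matrix, and more replicates would never reveal this.

1. Put the same fusion into the wild isolate and a knockout with epsH intact. This pair decides what you can say about pellicles.
2. Grow all four strains together in standing MSgg.
3. Homogenize whole cultures and check that aliquots agree. If fragments remain, lyse thoroughly and normalize every strain to total lysate protein.
4. Give the knockout's fold change and absolute difference in each background. Compare the fold changes using the interaction term of a two-way ANOVA on log activity.

If the backgrounds agree, your current pair is a fair substitute under these conditions. If only the epsH pair responds, rebuild the strains to exclude secondary mutations, and describe a persisting effect as background dependent. Evidence for such interactions is narrow, so let this comparison settle it for your isolate.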